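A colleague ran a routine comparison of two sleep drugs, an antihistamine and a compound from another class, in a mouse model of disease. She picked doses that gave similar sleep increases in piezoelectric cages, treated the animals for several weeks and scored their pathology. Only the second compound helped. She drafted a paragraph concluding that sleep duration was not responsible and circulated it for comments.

This conclusion could present a benefit of sleep as having nothing to do with sleep. Piezo scoring relies on stillness and steady breathing, and a sedating antihistamine can produce both in a waking mouse. That group may have gained little real sleep.

A modest error is enough. With true sleep fraction S, measured sleep equals sensitivity × S + (1 − specificity) × (1 − S). For an animal awake half the day, losing about eight percentage points of specificity creates roughly an hour of false sleep daily. Vehicle controls cannot remove an error the drug causes.

She should record EEG/EMG with piezo in a subset under vehicle and each drug, reproducing her doses and timing. After scoring hourly, she should calculate piezo minus EEG sleep by treatment and by light or dark phase. Published evidence is too limited to supply a correction factor. She can claim a match only if confidence intervals for the drugs' differences in EEG total and NREM sleep exclude a substantial fraction of the gain.

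Until then, her paragraph should leave open more true sleep, different sleep architecture and sleep-independent actions.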